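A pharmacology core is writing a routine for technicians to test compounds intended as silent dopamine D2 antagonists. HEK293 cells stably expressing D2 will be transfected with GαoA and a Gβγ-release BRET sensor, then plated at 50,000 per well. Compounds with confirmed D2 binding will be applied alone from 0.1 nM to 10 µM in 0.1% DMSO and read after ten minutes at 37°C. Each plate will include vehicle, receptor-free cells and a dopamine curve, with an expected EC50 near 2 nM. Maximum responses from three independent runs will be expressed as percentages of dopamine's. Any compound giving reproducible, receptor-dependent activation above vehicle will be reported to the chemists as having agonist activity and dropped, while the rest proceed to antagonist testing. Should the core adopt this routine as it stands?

My first concern is amplification. A dopamine EC50 near 2 nM, with expressed D2 and an efficiently coupled G protein like GαoA, suggests substantial receptor reserve. With much less reserve, weak partial agonists would look silent. With this much, they could give large responses that overstate what they would do in tissue, although labs report mixed results on how large those responses get. That would matter if the core were estimating intrinsic efficacy, but the chemists want silent antagonists, and the report says only that a compound has agonist activity. Amplification cannot give efficacy to a neutral ligand, so high sensitivity serves this decision.

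Could expression be so high that basal activity swallows the assay window? The dopamine curve on every plate would show that. Inverse agonists would move the signal below vehicle and would not be wrongly dropped as agonists.

Next I consider concentration. Too low a ceiling leaves receptors unoccupied, while too high a ceiling invites optical interference and off-target effects. For confirmed binders of useful affinity, 10 µM should give high occupancy, and the receptor-free cells and full curves address the artifacts. DMSO at 0.1% is modest and matched by vehicle.

A much earlier read could miss slow binders, and a much later one could lose signal to desensitization. Ten minutes at 37°C seems comfortably between these, since the upper concentrations speed binding and Gβγ release is rapid. Transfection will vary, but each plate has its own dopamine reference, and requiring reproducibility across three runs guards against discarding compounds for noise.

Finally, a flat curve does not establish that a compound blocks dopamine, but the survivors go on to exactly that test. I am confident that the routine fits its purpose, and I would adopt it as it stands.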